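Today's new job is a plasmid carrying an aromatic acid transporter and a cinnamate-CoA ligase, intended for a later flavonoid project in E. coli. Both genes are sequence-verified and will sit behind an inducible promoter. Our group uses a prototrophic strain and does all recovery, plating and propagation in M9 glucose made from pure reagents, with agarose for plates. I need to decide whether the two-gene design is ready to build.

I would worry about this pair if leaky expression could turn trace acids from yeast extract into a thioester the host cannot use. That apparently strands CoA in the case of benzoate, and it calls for a consuming enzyme on the same plasmid.

Our cells, however, see only salts and glucose from recovery onward. The medium gives the transporter and ligase no substrate to work on, so I have no reason to add a third gene. I will assemble the pair as drawn, select on our usual plates, and sequence a few colonies.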